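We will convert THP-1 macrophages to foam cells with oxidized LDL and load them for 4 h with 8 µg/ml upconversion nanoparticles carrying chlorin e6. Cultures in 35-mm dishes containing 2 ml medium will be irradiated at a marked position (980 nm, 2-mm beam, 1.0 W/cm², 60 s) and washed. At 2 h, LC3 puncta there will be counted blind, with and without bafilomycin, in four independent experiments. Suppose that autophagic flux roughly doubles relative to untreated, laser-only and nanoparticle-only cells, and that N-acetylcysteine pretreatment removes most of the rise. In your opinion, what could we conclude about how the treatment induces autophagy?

The natural reading is that light-activated nanoparticles induce autophagy through reactive oxygen species. The rise needs both particles and light, the bafilomycin comparison shows greater flux rather than stalled clearance, and an antioxidant removes most of it.

Heat could undo this, since water absorbs at 980 nm and heat stress also induces autophagy. However, a 2-mm beam at 1.0 W/cm² carries only about 31 mW, and medium roughly 2 mm deep absorbs about a tenth of that. Over 60 s this deposits roughly 0.2 J, warming the whole dish by about 0.02 °C and the illuminated spot by around a degree at most. Heat stress needs several degrees, usually for much longer. The laser-only cells also receive the same water heating, and the doubling is measured against them.

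The photochemical reading therefore holds. You could conclude that the treatment increases autophagic flux largely through an oxidant-dependent route, consistent with upconverted light exciting chlorin e6 to generate reactive oxygen species.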